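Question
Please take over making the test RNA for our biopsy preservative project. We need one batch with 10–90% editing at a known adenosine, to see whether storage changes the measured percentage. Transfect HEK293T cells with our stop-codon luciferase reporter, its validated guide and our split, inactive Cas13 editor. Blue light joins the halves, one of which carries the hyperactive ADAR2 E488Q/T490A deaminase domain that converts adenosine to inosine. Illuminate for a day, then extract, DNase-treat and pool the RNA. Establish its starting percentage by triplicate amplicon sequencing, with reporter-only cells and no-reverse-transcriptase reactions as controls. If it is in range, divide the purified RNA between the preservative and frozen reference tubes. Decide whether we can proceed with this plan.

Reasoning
The batch has to contain a stable, measurable fraction of inosine at one site, anywhere between 10% and 90%. Possible faults matter only if they compromise that property.

The least tested assumption about the editor is that light controls it. The halves could associate in the dark, or the overexpressed hyperactive deaminase could edit the guide–reporter duplex without its partner. That is quite plausible, and it would undermine a claim about optical control. However, an inosine made by either route is chemically identical and will behave identically in storage. A dark control would therefore change no decision about this batch. Editing elsewhere in the transcriptome is similarly irrelevant to a percentage read at one known position.

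A more serious possibility is that the measured percentage does not represent the RNA. Residual reporter plasmid would contribute unedited reads, and differential loss of DNA and RNA during storage could then mimic a change in editing. DNase treatment and the no-reverse-transcriptase reactions already address this. Sequencing errors or background editing could supply apparent signal, but the reporter-only cells reveal that baseline, which should lie far below 10%.

Editing might also continue after the starting measurement. That would be credible in stored cells or crude lysate, but extraction removes the enzyme before the material is divided. Uneven transfection and illumination cannot create differences between tubes either, because all aliquots come from one pool. Triplicate sequencing estimates the measurement scatter against which a later shift will be judged, and the frozen reference supplies the comparison.

There remains a chance that editing will fall outside the required range. With a validated guide and such a wide window, this looks modest, and the plan detects it before any storage tubes are committed. Purified RNA will not model penetration of a biopsy by preservative, but the stated question concerns the measured percentage in a test RNA.

None of these objections survives as a reason to alter the work, and confidence in the design is high. Proceed as written, dividing the pool once its starting percentage is confirmed to be in range.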